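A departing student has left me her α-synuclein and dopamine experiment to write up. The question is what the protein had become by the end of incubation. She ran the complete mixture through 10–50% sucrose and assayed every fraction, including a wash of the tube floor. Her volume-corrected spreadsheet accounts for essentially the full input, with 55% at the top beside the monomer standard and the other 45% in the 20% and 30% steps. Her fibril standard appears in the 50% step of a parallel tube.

Before I book any centrifuge time, I should decide whether any of this protein has an uncertain identity. The place where a gradient can confuse species is the heavy end. Some synuclein oligomers are dense enough to join fibrils in 40–50% sucrose, and calling all of that signal fibril would undercount them. With signal there, I would clear and measure fibrils by a half-hour spin at 100,000g in ordinary buffer, then fractionate what stayed soluble.

Her protein goes no deeper than the 30% step. She sampled right down to the tube floor, and the upper fractions already account for the input, so I have no reason to suspect a lost pellet. The standard shows that fibrils would have reached the heavy end had they been present. A preliminary spin would have nothing to sort out.

I will use her spreadsheet directly and write that the product is about 55% monomer and 45% light oligomer, with fibrils undetected. As with any such gradient, the monomer figure may include very small oligomers or ones that came apart during the run.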